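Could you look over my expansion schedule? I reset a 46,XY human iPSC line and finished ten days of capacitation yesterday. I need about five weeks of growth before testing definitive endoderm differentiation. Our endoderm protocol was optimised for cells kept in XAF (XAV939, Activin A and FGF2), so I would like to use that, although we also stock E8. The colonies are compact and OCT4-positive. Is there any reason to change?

Go ahead with XAF. The choice matters for reset and capacitated female cells, whose newly inactivated X loses XIST sooner in XAF than in E8. Your line is 46,XY, so it has no inactive X to preserve, and scoring XIST clouds or the associated H3K27me3 domains would add nothing. Freeze some vials now, feed and passage as usual, and check karyotype and pluripotency markers before differentiation. Staying with the medium for which your endoderm protocol was optimised also avoids introducing another variable.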